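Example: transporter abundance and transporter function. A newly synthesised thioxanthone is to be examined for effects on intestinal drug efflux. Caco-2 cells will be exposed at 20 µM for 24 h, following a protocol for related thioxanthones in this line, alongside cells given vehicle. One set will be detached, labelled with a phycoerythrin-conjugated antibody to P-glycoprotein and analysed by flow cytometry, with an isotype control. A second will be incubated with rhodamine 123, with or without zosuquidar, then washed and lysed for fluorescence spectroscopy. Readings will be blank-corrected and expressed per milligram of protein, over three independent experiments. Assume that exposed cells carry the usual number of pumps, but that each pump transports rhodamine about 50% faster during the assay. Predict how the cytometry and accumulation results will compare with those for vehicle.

Antibody fluorescence reports accessible P-glycoprotein, whereas lysate fluorescence reports the rhodamine left after entry and efflux. Faster turnover should therefore affect only the second measurement. Without any activation, exposed and vehicle cells should match in both.

Thioxanthones can fluoresce, so retained compound could add signal and hide a fall in rhodamine. The parent chromophore absorbs mainly in the near ultraviolet, although amino substitution can shift it into the blue. To erase the effect, the residue after washing would have to supply up to a third of the vehicle signal from a very bright dye, at that dye's wavelengths. Nothing given suggests this, and exposed cells without rhodamine would provide the appropriate blank. In cytometry, the same fluorescence would appear in the exposed isotype control.

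Toxicity could also lower the reading through cell loss or reduced mitochondrial retention of rhodamine. Protein normalisation largely handles cell loss, and an exposure used for related compounds in this line makes severe injury less likely. Poor retention would also lower the signal with zosuquidar, whereas a difference caused by faster pumping should disappear when the pump is blocked.

Cytometry should thus show essentially the same isotype-corrected signal as vehicle, while exposed cells accumulate less rhodamine per milligram of protein. In a simple steady-state model, accumulation varies inversely with the sum of passive and pumped exit. A 50% faster pump gives roughly two-thirds of the vehicle value if pumping dominates, or about 80% if it originally supplied half the exit. With zosuquidar, both groups should rise to about the same level, making the inhibited-to-uninhibited ratio higher in exposed cells by up to about 1.5-fold. That is the pattern of increased activity without increased expression.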